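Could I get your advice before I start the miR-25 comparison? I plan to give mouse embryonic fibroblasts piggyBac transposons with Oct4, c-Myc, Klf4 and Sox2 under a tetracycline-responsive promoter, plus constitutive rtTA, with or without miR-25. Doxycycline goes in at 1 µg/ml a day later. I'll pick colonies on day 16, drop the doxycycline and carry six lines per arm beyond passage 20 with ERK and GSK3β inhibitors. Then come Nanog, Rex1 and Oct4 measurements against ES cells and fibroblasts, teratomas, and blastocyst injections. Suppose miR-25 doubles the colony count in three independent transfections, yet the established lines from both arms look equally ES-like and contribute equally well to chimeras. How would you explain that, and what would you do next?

Colony number tells us how often cells get through reprogramming, whereas your later assays tell us what the successful ones become, so the two needn't move together. The transposons are still integrated, so could leaky expression be propping up both sets of lines? It would have to be substantial after twenty passages without doxycycline, yet somehow let the cells differentiate normally in an embryo. Strong, continued expression of those factors tends to obstruct that, and Nanog and Rex1 can only come from the endogenous genes. With good chimeras from both arms, I'm comfortable that these lines are pluripotent in their own right.

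That leaves miR-25 acting on the way there, by making conversion likelier or faster, or by expanding the cells available to convert. I'd withdraw doxycycline at, say, days 6, 9, 12 and 16, count surviving Nanog-positive colonies, and measure early proliferation and death alongside. Then I'd profile early transcripts for repressed targets and test whether restoring them removes the benefit. Your result would mean that miR-25 improves reprogramming yield without detectably changing the quality of the finished lines.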